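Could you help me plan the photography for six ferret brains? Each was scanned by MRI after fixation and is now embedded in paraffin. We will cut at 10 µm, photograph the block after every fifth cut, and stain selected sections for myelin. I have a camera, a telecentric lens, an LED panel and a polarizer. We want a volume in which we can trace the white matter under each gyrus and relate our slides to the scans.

Paraffin is translucent, so a face-on photograph includes tissue you have not yet cut. Reflection at Brewster's angle isolates the surface, but exact alignment gives faint anatomy dominated by knife marks. Your light needs to sit slightly off that angle.

Put the panel and camera on opposite sides, about 57° from the face's normal, with the polarizer passing s-polarized light. Expose gray and white matter. Leaving the camera and polarizer alone, raise the panel a few degrees and aim it down at the block.

Try several offsets on that face. Heavy stripes over weak anatomy mean you should move farther, while buried gyri mean you should come back. Lock in the best contrast with negligible show-through, even if some stripes remain. Then identify white matter anatomically, because the offset can reverse which tissue is brighter.

Correct foreshortening with a photographed grid, align frames along the microtome's travel, and filter the stripes. Register MRI to the stack in 3D, then match slides in 2D. Evidence for this lighting is qualitative, so check boundaries against your myelin stains.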